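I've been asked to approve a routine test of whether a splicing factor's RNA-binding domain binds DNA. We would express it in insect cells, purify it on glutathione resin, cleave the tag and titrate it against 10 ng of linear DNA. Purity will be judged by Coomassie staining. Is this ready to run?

My purity check sees only protein, yet everything in the tube enters the assay. Unseen leftovers can suppress a sensitive reaction. I'm reminded of blood culture DNA prepared with human-cell removal steps, which can pass one purity ratio and still disable sequencing nanopores, probably through carryover.

What would this domain carry? Host RNA, most likely, perhaps lying just where DNA would bind. I could record a false negative. I don't know that insect preparations behave this way, but bacterial RNA can mask DNA binding even after SDS boiling, gel purification and electro-elution, and our column is far gentler.

I'll therefore add a comparison of mock-treated protein with protein given RNases A and T1 for 30 minutes at 37°C before the probe. I need an RNase-plus-DNA lane, and both portions without probe. I'll believe a weak shift only if the treated protein stays soluble, shows no RNA on a gel and reads about 0.5–0.7 for A260/280 once fragments are removed. Otherwise I'll try anion exchange, or on-column urea washes and refolding.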